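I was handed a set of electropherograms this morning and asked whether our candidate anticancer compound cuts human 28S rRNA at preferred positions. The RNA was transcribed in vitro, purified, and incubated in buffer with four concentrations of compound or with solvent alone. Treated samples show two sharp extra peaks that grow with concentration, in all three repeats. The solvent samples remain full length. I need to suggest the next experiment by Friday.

If these peaks came from drug-treated cultures, I would want a Mycoplasma PCR first, since infection can make normally diffuse rRNA breakdown look neatly specific. But this is a purified transcript in buffer. No cells supplied the RNA or met the compound, so there was nothing to infect.

I can take the ordinary reading, which is that reproducible, concentration-dependent fragments suggest preferred cleavage sites. I'll check whether their sizes add up to the full transcript, then propose mapping the cuts by primer extension, with the solvent samples showing background stops.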